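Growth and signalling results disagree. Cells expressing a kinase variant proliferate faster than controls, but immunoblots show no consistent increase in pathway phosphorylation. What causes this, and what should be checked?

Most often, the blot conditions miss a modest signalling increase that compounds over days of growth. Check these in order.

1. Serum or saturating ligand may mask the difference. Blot under the growth assay's conditions, at matched density, and after starvation. Match its duration too, since some ERBB4 variants only stand out after days of growth factor deprivation, though other kinases may differ.
2. The signal may last longer without peaking higher. Sample from five minutes to 24 hours.
3. Blot noise may exceed the effect. Use fresh phosphatase inhibitors and quantify phospho/total within the linear range, alongside a known activating mutant.
4. Clonal or expression differences may explain the growth. Compare independent pools with matched expression.
5. Another pathway may be responsible, so try a phosphokinase array.

A kinase-dead version of the variant, or a selective inhibitor, tests whether the growth advantage needs catalytic activity at all.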